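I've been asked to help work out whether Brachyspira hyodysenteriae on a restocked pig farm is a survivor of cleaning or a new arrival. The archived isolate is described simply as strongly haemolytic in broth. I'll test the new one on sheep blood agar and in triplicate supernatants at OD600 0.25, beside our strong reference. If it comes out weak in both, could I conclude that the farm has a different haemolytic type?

I'd be comparing a field strain with an unrelated reference at one fixed setting, then treating the gap as a property of the strain. But a setting that suits one candidate can catch another far from its best. Transcript assembly has this problem: lightly cleaned sequencing reads serve Trinity well, while SOAPdenovo-Trans can miss genes it would find after stricter cleaning, probably because residual errors trouble it more.

For me, that setting is culture density, and I don't know which density lay behind the archived description. I could underrate the new isolate and point to the pig supplier when the old strain had never left.

So I couldn't conclude that yet. For unexplained reasons, an isolate of this species can be weak on agar and at 0.25 but fully haemolytic at about 0.55. I'll run the old and new isolates together at both densities, with matched strong and weak controls, and leave relatedness to sequencing. I'll write "weak" only if the new one stays clearly under the reference at both harvests. If it closes the gap, I'll write "strong, density dependent".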